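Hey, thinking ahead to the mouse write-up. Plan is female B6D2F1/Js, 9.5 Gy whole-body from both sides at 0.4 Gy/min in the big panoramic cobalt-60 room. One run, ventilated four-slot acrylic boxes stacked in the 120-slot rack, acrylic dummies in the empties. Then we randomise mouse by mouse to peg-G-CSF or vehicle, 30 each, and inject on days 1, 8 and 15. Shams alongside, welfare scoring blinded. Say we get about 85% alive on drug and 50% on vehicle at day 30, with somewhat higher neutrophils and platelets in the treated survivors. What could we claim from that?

Apart from treatment, the main thing that could differ between arms is absorbed dose. Mortality rises steeply near 9.5 Gy, so an average difference of several percent could matter. However, a bilateral panoramic field with dummies in empty slots should vary by only a few percent, and individual randomisation after a single run spreads rack positions across both arms. The remaining difference in mean dose should be roughly 1% or less, far too little to explain 35 percentage points. This error does cancel.

Selection in the blood counts does not cancel, because they compare 85% of one arm with the hardiest half of the other. That probably understates any drug effect, and day 30 also misses the nadir, when counts matter most.

The supported claim is that peg-G-CSF on days 1, 8 and 15 improved 30-day survival in female B6D2F1/J mice after 9.5 Gy under these conditions. About 25 or 26 survivors out of 30 against 15 gives a p value around 0.01 and a benefit near 35 points, with a rough 95% interval of 13–57. The higher counts among survivors are consistent with better haematopoietic recovery, but do not establish it as the mechanism.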